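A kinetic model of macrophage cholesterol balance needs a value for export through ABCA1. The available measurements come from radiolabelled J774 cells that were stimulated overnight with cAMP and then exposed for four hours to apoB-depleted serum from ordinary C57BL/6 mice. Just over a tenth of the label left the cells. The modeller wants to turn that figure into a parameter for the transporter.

The customary assignment of much of this export to ABCA1, borrowed from human serum, overshoots severalfold here. Label leaves by parallel routes, so stimulated efflux is T = B + A, where A is induced ABCA1 export and B is everything else, largely transfer to mature HDL. Unstimulated cells given the same serum yield U ≈ B. Hence A ≈ T − U, after blank correction. With mouse serum, B dominates, leaving about 1 percentage point (0-2) out of 10-12%. This figure has limited support, so use it only until you have measured U.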